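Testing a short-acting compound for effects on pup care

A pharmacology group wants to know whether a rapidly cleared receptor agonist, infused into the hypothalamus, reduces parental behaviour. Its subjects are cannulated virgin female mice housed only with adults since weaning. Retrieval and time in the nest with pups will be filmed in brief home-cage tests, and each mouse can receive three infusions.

The usual first move is a vehicle baseline. However, one undisturbed pup encounter may establish parenting that the drug cannot then suppress. Keep females pup-naive and give drug, vehicle, then drug at fixed intervals, alongside identically tested controls receiving vehicle throughout. Test the group-by-session interaction, expecting any deficit mainly in the third session, when controls have improved with practice. Compare groups in the middle session for carryover. This reasoning rests on limited evidence from stimulating perifornical urocortin-3 neurons, so pilot both starting orders if animals allow.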